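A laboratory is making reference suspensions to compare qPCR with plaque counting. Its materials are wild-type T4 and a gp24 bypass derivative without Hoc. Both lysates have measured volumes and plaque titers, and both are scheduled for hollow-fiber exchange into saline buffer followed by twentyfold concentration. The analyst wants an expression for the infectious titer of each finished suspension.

An input of titer C₀ and volume V₀ contains C₀V₀ infectious units. Suppose processing returns a fraction r of the particles, of which a fraction s remain infectious. In final volume V₁, the titer is

C₁ = rsC₀V₀/V₁.

Infectious recovery is therefore

R = rs = C₁V₁/(C₀V₀).

Thus a doubled titer after twentyfold concentration would represent 90% loss.

Choosing a tight membrane protects r but guarantees nothing about s. Heads lacking both gp24 and Hoc can survive pumped filtration poorly, although Hoc hardly matters for heat or pH tolerance. One R cannot be assumed for both strains, and qPCR cannot supply it because inactive phage also contribute DNA.

For the double mutant, default to gravity size exclusion in final buffer, collecting and titering the diluted void peak.

Sparse evidence gives no general value for s. Before filtering, measure R repeatedly on aliquots beside wild type, matching the intended pressure, flow and pump passes. Titer permeate and rinse to account for physical losses, and an unpumped control for buffer effects. Proceed only if RC₀V₀ meets your requirement.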